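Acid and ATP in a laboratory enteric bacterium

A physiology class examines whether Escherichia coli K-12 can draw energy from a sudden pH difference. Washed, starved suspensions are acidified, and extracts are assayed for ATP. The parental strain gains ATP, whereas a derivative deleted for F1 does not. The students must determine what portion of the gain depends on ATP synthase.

Whole-cell ATP reflects every route that makes it, and a deletion can disturb more than one. After starvation, an F1 mutant may be poor at substrate-level phosphorylation as well. Subtracting its flat trace would then credit the synthase with ATP that a metabolically sound FO mutant might still produce.

Test the parent and both deletions together. Divide each starved suspension into three portions, receiving acid, a mock addition, or glucose to 5 mM. Express ATP per biomass, and define each response as the change from time zero minus the corresponding mock change.

Judge glucose first, because it supplies ATP without the synthase. Neither colony counts nor sequencing tests this ability. Reject as a blank any mutant responding much more weakly than the parent. For one that passes, subtract its acid response from the parent's to estimate synthase-dependent ATP provisionally, and record its remaining rise as unexplained. Give no estimate if both fail.

Evidence for this complication is limited and comes from Zymomonas. In E. coli, the glucose portions must decide which mutant is usable.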